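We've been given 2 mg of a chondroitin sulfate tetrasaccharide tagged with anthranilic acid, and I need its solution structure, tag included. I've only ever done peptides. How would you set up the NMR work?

I'd use one Shigemi sample on a cryoprobe at 600 MHz or above.

1. Dissolve everything in 300 µL of 90% H2O/10% D2O (about 6 mM), pH 6, with DSS.
2. Assign with COSY, 80 ms TOCSY and carbon HSQC, starting from anomeric and amide protons. HMBC establishes linkages and tag attachment, while downfield shifts locate sulfates.
3. If tagged by reductive amination, screen cold 1D spectra from pH 6 to 10, since the aniline NH may need pH 9 or above to slow its exchange. Choose the pH that best shows both it and the end residue's amide. Check that CH shifts match pH 6, supporting an unchanged conformation.
4. Record NOESY at 5 to 10 °C with 100, 200 and 300 ms mixing, switching to ROESY if peaks are weak.
5. Lyophilize at pH 6 and repeat in D2O for signals near water.
6. Calibrate distances against fixed intraring pairs, then compare with GLYCAM simulations, parameterizing the tag separately.

Expect only a few NOEs per linkage. After reductive amination, the end residue is open chain and will probably need an ensemble description.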